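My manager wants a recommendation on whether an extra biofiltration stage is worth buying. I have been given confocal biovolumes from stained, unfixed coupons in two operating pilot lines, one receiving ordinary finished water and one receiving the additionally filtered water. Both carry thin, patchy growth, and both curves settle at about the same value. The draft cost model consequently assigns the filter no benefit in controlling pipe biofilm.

The purchase hinges on whether equal biovolume means equal biomass. Even sparse growth can contain clumps that stain only outside, so one line could hold several times more cells unnoticed. I will look for unstained cores in side sections through each line's largest clumps. Then I will request fresh coupons over several dates, half imaged and half stripped for cell counts and intracellular ATP, normalised as concentration × extract volume ÷ area. If clumps are hollow and the assays diverge, the assays go into my cost model. Until then, I will mark the benefit as unknown.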